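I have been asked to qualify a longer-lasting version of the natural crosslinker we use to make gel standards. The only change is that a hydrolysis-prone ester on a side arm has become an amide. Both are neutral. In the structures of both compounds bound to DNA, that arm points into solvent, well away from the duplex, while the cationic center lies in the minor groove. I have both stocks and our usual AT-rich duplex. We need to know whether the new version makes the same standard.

The altered arm never touches DNA, and the charged center is still in the groove. That determines how much work this needs.

I would worry if stabilization had removed a recognition group. Such a group can hold a molecule at its native site while keeping it out of others, so losing it may turn the preference around. The familiar duplex would then be a misleading positive control. Even that outcome has only limited support, and here its proposed cause is absent. No attraction to the AT-rich groove has been lost, no clash with guanine has been relieved, and the charge is the same. I will do our ordinary qualification on the usual duplex.

1. I will confirm that the duplex contains just one candidate site, so that overlapping sites cannot inflate the yield.
2. I will run a concentration series of each compound in the same buffer, at the same pH and temperature, with an untreated control. The parent solution needs to be fresh.
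3. I will separate the products on a denaturing gel and divide the crosslinked intensity by the total of the crosslinked and uncrosslinked bands. Points below saturation will show how the working doses compare. Some difference would be unsurprising, since the amide should survive longer.
4. I will verify the attachment positions with heat depurination, piperidine cleavage and a sequencing gel, as I would for any new standard.
5. I will measure the intact product's mass, allowing for the change from ester to amide. That checks composition, though it cannot tell isomers apart.

If I get a clean crosslink at the expected bases with the expected mass, I will approve the new version for making this standard and record its working concentration. Nothing about this modification calls for a broad search for a new preferred site.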